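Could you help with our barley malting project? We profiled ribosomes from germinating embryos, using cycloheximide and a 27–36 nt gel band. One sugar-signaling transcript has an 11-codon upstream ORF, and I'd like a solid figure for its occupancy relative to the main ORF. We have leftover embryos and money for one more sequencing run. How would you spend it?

Most people would sequence the same libraries more deeply, but that won't recover the 21–25 nt footprints your band excluded. These occur despite cycloheximide and can be enriched near start codons, so your tiny ORF is probably undercounted relative to the main one.

Spend the run on fresh 20–38 nt libraries. Check that the short reads are periodic, then work out your per-codon ratio with and without them, and report both. The difference may be small. Evidence is mixed between labs and comes largely from other plants, so let your barley comparison decide.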